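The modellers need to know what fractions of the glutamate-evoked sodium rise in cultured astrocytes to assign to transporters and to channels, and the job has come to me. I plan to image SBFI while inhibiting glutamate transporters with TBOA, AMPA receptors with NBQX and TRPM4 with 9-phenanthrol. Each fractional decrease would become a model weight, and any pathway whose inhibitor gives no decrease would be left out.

Those weights would inherit anything the inhibitors do to the signal unaided, and I could delete a real pathway. In HGT-1 cells, 500 μM TPPO raises the SBFI signal by itself, possibly through other ion channels. My arithmetic would give its target, TRPM5, a negative share of the caffeine response there, although knockdown removes most of that response. Whether my drugs shift an astrocyte's baseline is something I have to measure. I already know that 9-phenanthrol overlaps SBFI's spectrum and lingers after washing.

So each inhibitor gets separate coverslips for matched solvent, glutamate, inhibitor alone and both, at my intended dose and two lower ones, plus dye-free inhibitor blanks. Where a dose should inhibit yet leaves baseline and background unmoved, I'll calculate:

Fraction lost = 1 − (both − inhibitor alone) ÷ (glutamate − solvent).

That can support a weight, though interacting pathways needn't sum to one. Any pathway without a usable dose stays in the model, and I'll estimate its contribution by verified knockdown or another readout.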